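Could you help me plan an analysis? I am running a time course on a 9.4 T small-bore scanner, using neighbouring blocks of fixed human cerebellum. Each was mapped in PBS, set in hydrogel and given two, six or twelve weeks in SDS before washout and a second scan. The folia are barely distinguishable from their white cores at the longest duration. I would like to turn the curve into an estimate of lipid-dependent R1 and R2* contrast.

The standard analysis reads the curve's total drop as the lipid contribution, but that also credits lipids with the effect of swelling. A cleared block may occupy up to about three times its former volume, which dilutes the remaining sources of relaxation. It stays enlarged in PBS, whatever scanner you use.

Give every time point a third scan before any staining. Soak each block in 47.5% 2,2′-thiodiethanol (TDE) until its size and rates settle, and image it beside a vial of that solution. Segment the cortex and white cores to verify that both are close to their initial volumes. The folia may partly reappear.

For R1 and R2* separately, let C be white minus grey. Plot 1 − C(after)/C(baseline) against duration, with one curve for PBS and another for TDE. The first matches buffer, and the second matches volume.

Neither isolates lipids. TDE changes relaxation and adds its own signal, so examine the vial and echo decays. Test adjacent tissue for iron loss and leftover lipid too. Recovery is only sparsely documented, so let your own blocks establish its size.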